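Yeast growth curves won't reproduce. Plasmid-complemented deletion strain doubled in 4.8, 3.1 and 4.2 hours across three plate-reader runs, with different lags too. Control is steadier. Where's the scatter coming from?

My best bet is the state of the inoculum, since both lag and doubling time move. Sick strains recover unevenly from stationary phase, and variable plasmid loss or copy number adds to that. Start from fresh colonies, maintain selection, and keep precultures in log phase for at least five generations before diluting to OD600 0.05 in the same prewarmed medium.

Next I'd suspect differences between clones, particularly a suppressor or higher plasmid copy number in the 3.1-hour run. Restreak from the freezer each time and avoid picking the biggest colonies. The steadier control makes the reader less likely, though slow strains suffer more from evaporation and settling. Use inner wells, fill the outer ones with water and shake well.

First, refit your existing curves as log of blank-subtracted OD over one fixed exponential window, which may remove some scatter. Then run three independent transformants, each from log-phase and saturated precultures, in triplicate on one plate. Differences that follow the preculture implicate the inoculum, those that follow the clone suggest genetics, and disagreement between replicate wells points to the plate. Plating each preculture on selective and rich medium will reveal plasmid loss, unless the gene is essential.

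If it still wanders, check the rate in shake flasks and integrate the complementing gene.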